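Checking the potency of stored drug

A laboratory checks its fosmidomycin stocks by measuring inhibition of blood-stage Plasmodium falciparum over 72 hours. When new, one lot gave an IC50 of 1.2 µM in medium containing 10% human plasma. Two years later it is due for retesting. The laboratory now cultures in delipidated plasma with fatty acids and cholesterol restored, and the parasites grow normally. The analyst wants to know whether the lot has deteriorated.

Test stored and fresh drug together in one batch of medium, centering twofold dilutions on 0.4 µM. Even 10% plasma supplies enough salvageable lipid, probably geranylgeraniol, to protect parasites whose isoprenoid synthesis is inhibited. Delipidation lowers the IC50 roughly threefold despite normal growth, so a badly degraded lot could match its original value. That factor rests on limited evidence; check it with fresh drug in whole and delipidated portions of one donor's plasma. Neither delipidated plasma nor lipid-rich albumin gives a salvage-free reference, so report the medium with every potency.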